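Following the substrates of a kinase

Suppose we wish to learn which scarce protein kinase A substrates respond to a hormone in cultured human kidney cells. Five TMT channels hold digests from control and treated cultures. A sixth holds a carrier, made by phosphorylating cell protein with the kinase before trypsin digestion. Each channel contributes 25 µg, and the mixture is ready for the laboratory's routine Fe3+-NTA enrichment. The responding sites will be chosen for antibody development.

A site can make the shortlist only if the resin captures it. Once tagged with TMT, phosphopeptides are prone to pass through both Fe3+-NTA and TiO2 in routine buffers. For Fe3+-NTA, even 6% acetic acid can be excessive. The carrier is lost alongside the samples, so surviving ratios look reasonable while rare substrates sink into noise.

Dissolve the desalted mixture instead in 0.5% acetic acid in water, at about pH 3, and apply it to a tip equilibrated likewise. Rinse with 1% trifluoroacetic acid in 80% acetonitrile and then with the dilute acetic acid. Release the peptides with 200 mM ammonium dihydrogen phosphate and desalt them.

The size of the benefit must be checked locally. Add equal amounts of TMT-labeled phosphopeptide standards to one practice aliquot before enrichment and to another afterward. The first signal divided by the second gives absolute recovery.

Then quantify the experiment by MS3. Before ranking hormone responses, discard peptides whose sample reporters are at noise level or whose carrier-to-sample ratio reaches 100.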